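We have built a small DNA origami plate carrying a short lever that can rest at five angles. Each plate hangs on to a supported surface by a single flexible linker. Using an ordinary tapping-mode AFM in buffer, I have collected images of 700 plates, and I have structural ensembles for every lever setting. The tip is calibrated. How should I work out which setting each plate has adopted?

That single flexible linker lets the plate shift between scan lines. Its outline becomes jagged, and whole-image matching to static models can fit the jags at the lever's expense, despite your calibrated tip.

Render your ensembles line by line, drawing fresh Gaussian shifts, tilts, and rotations about the starting pose, generously covering your observed raggedness. Train a network to classify these images and recover their clean counterparts. Assign each real plate's setting first, then orient only that model against the denoised image. This application is unproven, so test it on independently simulated, distorted plates.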